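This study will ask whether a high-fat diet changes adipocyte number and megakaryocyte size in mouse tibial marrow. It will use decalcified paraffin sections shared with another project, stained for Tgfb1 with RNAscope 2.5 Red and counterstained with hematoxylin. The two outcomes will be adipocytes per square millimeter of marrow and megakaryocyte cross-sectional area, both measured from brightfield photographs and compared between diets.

Sample the same anatomical region in every tibia, because adipocyte density varies greatly along the bone and inconsistent sampling could imitate a diet effect. Define the region by its distance from the proximal growth plate before viewing any slides, and use sections cut at comparable depths.

Brightfield is the appropriate imaging mode. On marrow stained this way it can miss weak Tgfb1 signal, so classifying cells as negative would require TRITC/Cy3 fluorescence and a matched negative-probe section. Both outcomes here are morphological, and an unseen transcript dot changes neither a cell's outline nor the number of adipocytes.

The analysis will proceed as follows.

1. Code the slides so that the reader does not know the diet, and exclude folded or torn areas under rules fixed in advance.
2. Calibrate the camera with a stage micrometer. Photograph fields on a regular grid with a random start, keeping magnification constant for each outcome.
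3. Trace the marrow space in each field, excluding bone, and record its area.
4. Count adipocytes as rounded, smooth-edged empty profiles, distinguishing them from sinusoids by the vessels' lining and contents. Apply one consistent rule to cells touching the image border. Divide each mouse's total count by its total marrow area.
5. Identify megakaryocytes by their abundant cytoplasm and lobed nuclei, regardless of red staining. Trace each complete profile containing a nucleus, and calculate the mean area per mouse.
6. Have a second reader repeat a subset to check agreement.
7. Compare diets with the mouse as the unit of analysis, reporting the difference and its 95% confidence interval for each outcome.

Both measurements will be made from the brightfield photographs as proposed, with no fluorescence imaging.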